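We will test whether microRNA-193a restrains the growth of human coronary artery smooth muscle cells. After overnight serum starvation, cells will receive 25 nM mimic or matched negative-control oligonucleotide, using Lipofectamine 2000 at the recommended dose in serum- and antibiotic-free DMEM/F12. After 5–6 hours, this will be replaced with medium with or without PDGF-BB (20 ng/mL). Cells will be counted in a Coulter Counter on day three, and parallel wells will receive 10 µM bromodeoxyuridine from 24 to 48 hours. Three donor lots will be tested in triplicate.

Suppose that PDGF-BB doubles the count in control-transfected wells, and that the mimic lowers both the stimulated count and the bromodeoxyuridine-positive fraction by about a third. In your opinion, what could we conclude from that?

The final count represents cells plated, plus those produced by division, minus those lost through death, washing and harvesting. Lipofection of starved primary cells can certainly add to the losses. However, the control receives the same lipid, oligonucleotide dose and serum-free interval, and its doubling with PDGF-BB shows that the procedure leaves a responsive population. General transfection toxicity therefore cannot readily explain the difference.

Killing specific to the mimic would escape that control. To explain the count alone, it would have to remove about a third of the cells. Yet detached cells leave both the numerator and denominator of the bromodeoxyuridine fraction, so indiscriminate loss would not lower that fraction. Selective death of cycling cells, or arrest of injured ones, remains possible but requires an additional assumption with no supporting sign here. The unstimulated wells provide a useful check, since broad toxicity should deplete them too.

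The magnitudes also fit reduced proliferation. If the unstimulated count is 100, the stimulated control is 200 and the mimic gives about 133. Provided the unstimulated mimic wells stay near 100, roughly two thirds of the PDGF-induced gain has disappeared. That need not equal the fall in labelling, which covers only one day and includes basal DNA synthesis.

The reasonable conclusion is that raising microRNA-193a restrains PDGF-BB-stimulated proliferation of these cells, at least partly by reducing entry into S phase. Toxicity is an unlikely main explanation. Showing that the endogenous microRNA normally performs this role would require an inhibitor experiment, since a mimic generally exceeds physiological levels.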